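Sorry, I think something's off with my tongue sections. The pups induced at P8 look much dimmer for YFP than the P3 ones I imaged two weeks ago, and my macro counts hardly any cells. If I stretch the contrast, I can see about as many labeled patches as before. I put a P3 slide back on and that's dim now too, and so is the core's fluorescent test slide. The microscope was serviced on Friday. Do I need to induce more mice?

No, you don't need more mice. The test slide and your P3 slide are both dim, which points to the microscope, and the similar patch numbers suggest that the P8 induction worked. Your macro is probably missing cells because they now fall below its threshold.

Tell the core what you've seen, and check these with them using the test slide:

- Settings may have been reset. Compare exposure, gain, illumination power, binning and bit depth with the metadata from an old P3 image.
- Something may be cutting the light, such as a neutral density filter, partly closed diaphragm, wrong filter cube or split camera port. On a confocal, check the pinhole and detection window.
- The lamp, light guide or laser may be misaligned. Low power at the objective despite correct settings is a reason to call the engineer back.

Keep your slides cold and dark meanwhile. Once it's fixed, image P3 and P8 together with identical settings, and check the macro against a few hand counts. If the repair is slow, use a longer exposure for both groups and set one new threshold against a YFP-negative section.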